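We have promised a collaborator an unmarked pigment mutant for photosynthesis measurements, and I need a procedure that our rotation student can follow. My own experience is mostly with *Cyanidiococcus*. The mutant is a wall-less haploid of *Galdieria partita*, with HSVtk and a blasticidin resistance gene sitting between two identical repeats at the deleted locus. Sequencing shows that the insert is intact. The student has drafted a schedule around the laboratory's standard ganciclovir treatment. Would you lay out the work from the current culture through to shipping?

The student's choice is sound. You may remember that ganciclovir leaves HSVtk-bearing *Cyanidiococcus* growing, which is why that organism calls for 5-fluoro-2′-deoxyuridine. This mutant is *G. partita*, however, and there ganciclovir does kill cells expressing the kinase. Follow the standard treatment.

1. Preserve the marked mutant and extract some of its DNA for later comparison.
2. Move an actively growing sample into fresh acidic medium lacking blasticidin. Recombination between the repeats removes resistance along with HSVtk, so leftover antibiotic would work against the cells you want.
3. Divide the sample between two flasks, adding ganciclovir at the laboratory's usual *Galdieria* dose to one and solvent alone to the other. Prepare a matching pair with wild type.
4. Follow all four by cell counts and microscopy, because color can be misleading in a pigment mutant. Only the treated mutant should die back substantially.
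5. Continue incubating that flask until the survivors repopulate it. Excision is rare, so allow for a lag and let the culture determine the shipping date.
6. Derive several lines from single cells and expand them without antibiotic.
7. Genotype each line with one primer pair spanning the locus and another inside the cassette. Accept lines that give the shortened spanning product and no internal product. The DNA saved at the start should give the internal band.
8. Challenge an aliquot of each accepted line with blasticidin, and discard any that grow. This helps catch cells that escaped through a damaged HSVtk gene while keeping the insert.
9. Store the verified lines, and send one or two with the wild-type parent and the genotyping records.

Tell your collaborator that a single copy of the repeat remains at the locus, as expected for this design.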